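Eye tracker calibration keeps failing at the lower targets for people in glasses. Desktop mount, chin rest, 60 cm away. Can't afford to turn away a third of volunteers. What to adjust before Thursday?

The likeliest cause is reflections off the lenses, followed by the frame blocking the camera. Watch the eye image while someone in glasses looks at the bottom targets.

- If glare crosses the pupil, raise the earpieces slightly to tilt the lenses, or shift the illuminator. Clean the lenses and block daylight.
- If the rim hides the eye, push the glasses up the nose and raise the camera as far as possible without blocking the screen.
- If the eyelid covers the pupil, raise the monitor so the eyes are level with its top quarter, then reset the thresholds.

Failing that, track the better eye and shrink the calibration area to about 70%, keeping stimuli inside it. Ask Thursday's volunteers to bring contacts or single-vision glasses, since varifocals distort the lower field, and to skip mascara.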